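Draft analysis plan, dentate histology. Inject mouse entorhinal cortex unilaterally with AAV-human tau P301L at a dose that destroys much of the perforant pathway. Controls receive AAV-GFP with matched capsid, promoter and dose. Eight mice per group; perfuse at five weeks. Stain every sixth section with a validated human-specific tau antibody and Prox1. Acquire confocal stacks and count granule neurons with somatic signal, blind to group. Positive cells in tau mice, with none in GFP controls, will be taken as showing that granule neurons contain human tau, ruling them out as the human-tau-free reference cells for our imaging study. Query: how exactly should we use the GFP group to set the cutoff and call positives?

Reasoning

The claim is only that granule neurons contain human tau. Whether it arrives by protein transfer or by vector reaching the dentate does not matter here, because either route disqualifies them as tau-free reference cells. Endogenous mouse tau is covered by the validated antibody.

Signal from entorhinal axons could be mistaken for somatic signal, but the distances make that unlikely. Those axons end in the outer two thirds of the molecular layer, tens of micrometers from the granule cell bodies, whereas confocal sections are about a micrometer thick and the somata about ten across. The GFP group does not reproduce the lesion, but its debris and autofluorescent microglia should be concentrated in that same terminal zone, and Prox1 identifies the cells being scored. None of these concerns is likely to overturn the plan.

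The GFP group should therefore define background in the tau channel. Stain both groups together, use identical acquisition settings, and put tau in a far-red channel well separated from GFP. With the tau channel hidden, select Prox1 nuclei and define a thin cytoplasmic rim around each. Measure mean tau intensity in the rim, subtracting background in the same way throughout, at matched levels and depths on the injected side.

The number of cells determines how strict the cutoff must be. A 99th percentile threshold would call about ten of every thousand negative cells positive. Instead, find the 99.9th percentile in each GFP mouse and take the highest of the eight values. Call a cell positive when it exceeds that value and the signal follows its soma through at least three consecutive planes. Fix this rule before scoring the tau group. Since the controls set the threshold, estimate false positives by scoring each against a cutoff from the other seven.

Report the positive fraction per mouse and compare eight animals with eight. With that rule, the plan is very likely sound and can go ahead as drafted.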